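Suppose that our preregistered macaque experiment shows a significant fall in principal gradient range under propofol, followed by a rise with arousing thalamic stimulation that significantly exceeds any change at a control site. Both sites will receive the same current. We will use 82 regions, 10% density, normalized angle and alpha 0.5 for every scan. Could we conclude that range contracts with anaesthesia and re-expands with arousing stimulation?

A nonspecific response to current is the first objection most readers would raise, and your matched control answers it.

The analysis does thin and compress its input, and a measure built that way can be deaf to real changes. At this resolution, probably through reduced contrast, your settings can miss effects that cosine or 50–90% density would catch, more or less regardless of alpha.

That weakness causes trouble when a failure to detect something is read as its absence. In your scenario, each claim rests on a detected difference, including the direct comparison between sites. The risk of a miss does not invalidate a positive test chosen in advance.

So yes, draw the ordinary conclusion for these animals. Report the registered contrasts with their settings, standardized effect sizes and confidence intervals, and describe the range as contracting and re-expanding.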